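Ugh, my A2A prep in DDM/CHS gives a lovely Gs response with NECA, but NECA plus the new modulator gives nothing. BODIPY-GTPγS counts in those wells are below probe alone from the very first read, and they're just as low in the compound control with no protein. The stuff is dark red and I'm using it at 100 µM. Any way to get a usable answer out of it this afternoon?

Probably, yes. The compound is almost certainly absorbing the excitation or emission light, or quenching the BODIPY, since it lowers the signal without any protein. Those wells don't yet tell you whether it inhibits A2A.

1. Titrate the compound against probe alone in your DDM/CHS buffer, in threefold steps from 100 µM to about 0.1 µM with matched DMSO. Read absorbance at your excitation and emission wavelengths too. Absorbance that tracks the loss points to an inner filter effect, while loss with little absorbance suggests direct quenching.

2. Rerun at concentrations that retain roughly 80% or more of the probe signal. At each, include probe alone, Gs alone, and receptor plus Gs with and without NECA. Use NECA near its EC80 to see inhibition, or EC20 for potentiation. Smaller volumes read from the top help if absorbance is the problem.

3. Divide each trace by the fraction of fluorescence remaining in its matched probe control, then compare initial rates after subtracting basal. Check the correction by adding compound to a NECA reaction that has already plateaued. The immediate fractional drop should match that of free probe. If it doesn't, or most of the signal is gone, don't trust the correction.

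4. If you need 100 µM, remove the compound before reading. Run the reactions to a fixed time in the rising phase, pass them through cold desalting spin columns equilibrated in assay buffer with detergent and magnesium, and read the protein fraction promptly. Compound can travel with the micelles, so include a NECA reaction spiked just before the spin. It should read the same as NECA alone.

I'd put the first three on one plate. If the corrected NECA response falls while Gs alone is unaffected, you have reasonable evidence of inhibition at the receptor. If the interference persists at every useful concentration, follow up another day with radiolabelled GTPγS filter binding or a cell cAMP assay with a wash before lysis.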